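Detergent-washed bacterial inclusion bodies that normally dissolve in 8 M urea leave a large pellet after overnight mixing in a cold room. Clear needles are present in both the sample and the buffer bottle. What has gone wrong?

The urea has almost certainly crystallised in the cold. At 4°C, 8 M is around its solubility limit, and needles in the buffer bottle show that your protein isn't responsible. The pellet is probably a mixture of urea crystals and inclusion bodies that the colder, weaker solution failed to dissolve. The prep should be recoverable.

1. Warm the whole sample, pellet included, to room temperature and mix until the needles disappear. A 25°C water bath helps, but stay below about 30°C to limit carbamylation.
2. Make fresh buffer, or completely redissolve the bottle before using it. Liquid taken from above the crystals is under strength.
3. Break up the pellet by pipetting or brief sonication, then mix for one to two hours at room temperature. Include 10 mM fresh DTT if the protein has cysteines and your next column tolerates it.
4. Spin at about 16,000 g for 20 minutes at 20°C, since a chilled rotor can bring the crystals back.
5. Run equivalent portions of supernatant and pellet on an SDS gel. A small pellet of cell debris is normal.

If much of your protein remains insoluble, re-extract with 6 M guanidine hydrochloride. That's also the better choice if you must work cold, though you'll need to remove it before SDS gels or ion exchange.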